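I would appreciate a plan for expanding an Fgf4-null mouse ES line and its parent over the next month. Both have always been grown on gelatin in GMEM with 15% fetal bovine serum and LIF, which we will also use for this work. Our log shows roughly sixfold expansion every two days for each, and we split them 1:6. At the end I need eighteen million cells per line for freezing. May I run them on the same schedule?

Yes, run them together in their present medium.

Fgf4-null cells need special maintenance when they face long-term culture in serum-free 2i+LIF, where their proliferation can fall severely despite MEK already being inhibited. Yours will be in 15% serum with LIF throughout. That concern does not establish any defect in conventional serum cultures, and your log shows the two lines keeping pace, so an ordinary expansion is appropriate.

1. Continue on gelatin with the same GMEM, serum and LIF. Set aside enough of your current serum lot to cover the month, and feed both lines as you normally do.

2. Passage every two days at 1:6, before the colonies merge. This matches the measured expansion, so each new flask should start at about the same density.

3. Keep counting at each split. Fold expansion, F, is the harvest divided by the number seeded, and doubling time is t × ln(2)/ln(F). Sixfold growth in 48 hours corresponds to a doubling about every 19 hours.

4. Begin scaling up two passages before freezing. The minimum seed for N cells after k passages is N/F^k, which here is eighteen million divided by 36, or 500,000 cells per line. Starting with about 650,000 allows for handling losses. At the intervening passage, replate everything at your usual density on a correspondingly larger area.

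5. Confirm the genotypes and test both cultures for mycoplasma before banking. Handle one line at a time to avoid mixing them.

6. Harvest while the cells are growing actively, and resuspend them in your usual freezing medium with 10% DMSO. Cool the vials at about 1 °C per minute to −80 °C, then transfer them to liquid nitrogen storage.

7. Thaw one vial of each to check recovery and colony appearance. Record the medium and passage number with the bank so that the next user can continue under the same conditions.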